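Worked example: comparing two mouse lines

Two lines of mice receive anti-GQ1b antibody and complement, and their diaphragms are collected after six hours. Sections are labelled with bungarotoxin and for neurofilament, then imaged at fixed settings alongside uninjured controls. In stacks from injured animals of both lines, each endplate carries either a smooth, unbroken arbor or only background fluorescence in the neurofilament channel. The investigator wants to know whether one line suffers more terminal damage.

The usual signal measurement suits this material. Outline endplates on coded images using bungarotoxin alone, taking at least 100 from each mouse. Transfer the outlines to the neurofilament channel, subtract background and record mean intensity. Apply one threshold, set from control sections, to obtain percentage occupancy as 100 × positive endplates / endplates examined. Compare the lines using one value per animal for each measure, with reference to their own uninjured controls. Check antibody deposition too, since unequal binding could explain unequal damage.

Such measurements mislead when injured neurofilament remains at the junction as stained fragments, as can happen six hours after anti-GM1 and complement. Debris then registers as surviving axon, and terminals must be scored for continuous branching instead. Here the stacks show that affected endplates are bare in both lines and that the remaining stain belongs to unbroken arbors. Signal therefore tracks preservation, and a separate classification by shape would sort the terminals in the same way.

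Proceed with intensity and occupancy. Inspect fresh pilot tissue if the antibody, strain, dose or collection time later changes.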